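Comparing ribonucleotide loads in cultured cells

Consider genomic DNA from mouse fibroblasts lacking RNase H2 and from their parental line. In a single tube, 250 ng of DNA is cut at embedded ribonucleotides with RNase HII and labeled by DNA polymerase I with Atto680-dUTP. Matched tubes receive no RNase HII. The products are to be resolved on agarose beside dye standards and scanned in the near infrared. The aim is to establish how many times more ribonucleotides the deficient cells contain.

Before electrophoresis, pass each stopped reaction through a P30 gel-filtration spin column, which holds back small molecules and lets DNA through. Electrophoresis alone is unreliable because some Atto680-dUTP batches contain fluorescent impurities that run at the genomic position. With CF680R-dUTP, expect them routinely. A crisp band may thus overstate incorporation, and dye standards cannot reveal the excess. If this background equals the parental line's true signal, a fivefold difference appears threefold.

The impurities' contribution is not well characterized, so examine every batch. Run controls lacking DNA or polymerase, each with the full dose of dye, both purified and unpurified. Repeat the purification if cleaned controls still fluoresce appreciably. Omit it only when unpurified controls are negligible beside the faintest sample.

Measure DNA after the column, since recovery varies, and calculate:

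Dye per µg = (sample intensity − no-polymerase intensity) / (in-gel calibration slope × µg DNA in the band).

Subtract the corresponding value without RNase HII, then take the ratio between cell lines. This is a relative measure, as one nick can acquire several labels.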